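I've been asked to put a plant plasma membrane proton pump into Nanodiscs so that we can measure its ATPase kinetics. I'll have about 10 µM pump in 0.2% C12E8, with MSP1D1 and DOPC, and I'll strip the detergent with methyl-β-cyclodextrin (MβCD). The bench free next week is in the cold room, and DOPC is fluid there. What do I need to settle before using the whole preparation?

I need to settle the temperature. With MβCD and C12E8, fluid DOPC still gives fewer, less uniform empty discs when cool. That isn't established for loaded discs, so I'll assemble 100 µl aliquots for 10 minutes at 4, 20 and 30 °C, with MβCD equimolar to detergent. I'll compare size-exclusion peaks at 280 nm, and resolubilised ATPase activity against my starting pump. If cooler does as well, or warmth costs activity, I'll take the coolest adequate condition. Otherwise, I'll prewarm for 5 minutes and assemble at 30 °C, allowing 15 minutes for 1 ml.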